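It would be easy to dismiss a peptide that does nothing to resting nerve cells. Yet one that unhooks a sodium channel from its anchor does reduce current once the cells are sensitized, probably because extra channels then reach the surface and need anchoring.

The difficulty extends well beyond nerves. A test run in comfort can overlook anything that operates only under pressure.

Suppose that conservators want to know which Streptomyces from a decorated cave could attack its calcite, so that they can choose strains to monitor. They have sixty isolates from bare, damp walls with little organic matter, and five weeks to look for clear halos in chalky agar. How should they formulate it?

Any recipe risks offering these microbes an easier living than they normally have, and so concealing what they do in hard times. A colony given sugar, the obvious fuel for making acid, may be as misleading as a resting neuron. Capable strains would then drop off the watch list.

Here the remedy is to withhold an ingredient, whereas the neurons need one added. Although glucose promotes dissolution on dilute nutrient agar, it can suppress it on minimal agar, for reasons still unknown. An all-glucose screen may miss most cave Streptomyces that dissolve carbonate.

The conservators should use sugar-free minimal agar with 2 g/l calcium carbonate, paired with the same agar plus 5 g/l glucose. After four weeks at 28°C, any strain clearing either belongs on the list, as capable of dissolution in the laboratory.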